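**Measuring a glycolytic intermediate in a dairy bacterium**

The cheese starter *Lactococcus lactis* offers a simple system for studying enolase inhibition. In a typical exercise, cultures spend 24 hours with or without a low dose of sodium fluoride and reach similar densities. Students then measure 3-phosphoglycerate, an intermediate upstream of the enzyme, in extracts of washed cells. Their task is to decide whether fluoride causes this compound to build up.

The extracts cannot settle the question, because the treatment may change how much the cells retain. Fluoride can compromise membranes without visibly slowing growth. In engineered *Pseudomonas putida* fed fluoride, even the charged product 5′-FDRP collects chiefly in the broth, whether through leaks or a transporter. That pattern is not established for other metabolites or species, but it is good reason to test retention.

Keep the broth and the rinse, and assay them alongside the cells, with sterile broth as a blank. Determine recovery by adding standard to duplicate samples before workup. For each fraction, calculate concentration × volume ÷ recovery and refer it to one culture volume. The sum per dry weight shows whether the compound accumulated, while broth divided by the sum shows what proportion lies outside.

Next, compare propidium iodide staining, adjusted for density, among fluoride-treated, equimolar NaCl-treated, and untreated cultures. Brighter staining with fluoride alone indicates damage that turbidity missed. If the broth holds substantial product, an unchanged cell extract may conceal a real increase.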